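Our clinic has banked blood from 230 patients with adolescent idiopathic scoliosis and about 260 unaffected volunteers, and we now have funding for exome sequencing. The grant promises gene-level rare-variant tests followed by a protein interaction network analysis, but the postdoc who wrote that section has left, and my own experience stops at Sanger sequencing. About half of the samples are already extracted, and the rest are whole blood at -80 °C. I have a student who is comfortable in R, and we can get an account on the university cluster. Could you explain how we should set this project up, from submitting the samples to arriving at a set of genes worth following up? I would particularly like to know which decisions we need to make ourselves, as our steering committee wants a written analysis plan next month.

I would sequence everyone together, run SKAT-O, and treat the network analysis as exploratory, since 490 people give power only for large effects.

Extract the remaining blood by the same method, quantify by Qubit, and confirm the facility's requirements (often 0.5 to 1 µg). Balance cases, controls and extraction batches across plates, because batch differences mimic associations. Request one capture kit, 80 to 100× coverage, joint calling on GRCh38, and the raw reads.

On the cluster, your student can check coverage, contamination, sex, relatedness and ancestry, annotate with VEP, and run R's SKAT package. Feed -log10 p-values into Hierarchical HotNet, which avoids choosing a single clustering threshold. If you use HotNet2 instead, score only network genes with a false discovery rate below 0.5, or the top 20 if fewer pass, and give the rest zero. Stricter cutoffs lose real genes, while padding the list adds false ones.

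Your written plan should fix the phenotype definition, exclusions, qualifying variants, covariates, significance threshold, network and which genes receive scores. I would use unrelated cases with Cobb angles of at least 20°, and loss-of-function plus damaging missense variants below 1% frequency. Adjust for sex and ancestry components, set significance at 2.5e-6, and use high-confidence STRING physical interactions. If you have many relatives, use SAIGE-GENE+ instead. Include synonymous variants as a negative control.

Shortlist genes supported by several carriers, confirm their variants by Sanger, and seek replication. Before the committee meets, check that consent covers exomes and incidental findings, and ask a statistical geneticist for a power calculation.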